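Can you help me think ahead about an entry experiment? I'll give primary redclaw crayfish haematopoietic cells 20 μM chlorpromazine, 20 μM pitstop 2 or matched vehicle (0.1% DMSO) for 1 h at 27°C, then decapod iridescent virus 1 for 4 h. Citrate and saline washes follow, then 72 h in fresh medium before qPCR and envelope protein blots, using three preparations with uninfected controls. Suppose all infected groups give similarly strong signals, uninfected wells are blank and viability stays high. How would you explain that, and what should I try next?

Let's follow what touches the cells. Chlorpromazine and pitstop 2 disrupt clathrin uptake in different ways. Chlorpromazine also partitions into membranes, and pitstop 2 affects some other uptake routes, but those side effects would tend to lower infection, which we don't see. DMSO at 0.1% is matched and far too dilute to open membranes to a large virion.

Could the drugs have been inactive when it mattered? Any serum protein can bind them, and pitstop 2 reverses quickly, so we should keep both present throughout the four hours with virus. The doses are reasonable, and complete failure of both is the less likely explanation, although we need to confirm activity in crayfish cells.

Next come the washes. Isotonic saline should do little, but acidic citrate, besides stripping surface virus, can trigger some enveloped viruses to fuse at the plasma membrane. To hide a real block, that brief wash would have to deliver about as much infection as four hours of normal uptake. That seems unlikely, especially if we keep it cold.

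Finally, we have 72 drug-free hours, during which virus that slipped through could catch up. This could conceal a partial reduction, but erasing a strong block would require the cultures to approach a plateau. An early sample would check that.

Our best explanation is that the virus enters these cells mainly without clathrin. Next we should verify that both drugs block a clathrin cargo, such as labelled transferrin if these cells take it up, and measure internalised viral DNA straight after washing, using a lower inoculum. Alongside that, we can test caveolar or raft uptake with methyl-β-cyclodextrin plus cholesterol rescue, genistein and caveolin-1 knockdown, and test macropinocytosis with EIPA. We should wash out the cyclodextrin before adding virus so that it doesn't strip the viral envelope.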